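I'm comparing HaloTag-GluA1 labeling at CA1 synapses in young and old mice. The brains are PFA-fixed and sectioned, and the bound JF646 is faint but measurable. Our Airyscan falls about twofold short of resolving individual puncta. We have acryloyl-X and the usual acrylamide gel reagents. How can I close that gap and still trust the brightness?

Protect that faint signal by omitting hot SDS and digestion, which can free labeled protein. After light anchoring (0.033 mg/ml acryloyl-X, 1 hour), embed in a PBS-based gel of 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Once it sets, simply wash three times in pure water, an hour each. Unsoftened tissue in this formulation roughly doubles without cracking, so holding it back with PBS only costs resolution. Some labs see cracks with other recipes, so try a spare section, checking damage, landmark spacing and total signal.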